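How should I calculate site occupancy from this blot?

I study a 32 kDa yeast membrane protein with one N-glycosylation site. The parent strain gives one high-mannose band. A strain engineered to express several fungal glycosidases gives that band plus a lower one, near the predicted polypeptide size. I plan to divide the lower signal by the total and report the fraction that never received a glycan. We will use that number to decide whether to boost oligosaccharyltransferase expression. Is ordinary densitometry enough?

That ratio could count heavily trimmed molecules as never glycosylated, leading you to fix a transfer step that works perfectly well. A ladder cannot tell you whether the lower band retains a sugar.

Your gel may be able to, given the right references. Endo H leaves one GlcNAc, while PNGase F takes off the entire glycan. The difference is only 203 Da, yet it can be visible for a membrane protein of this size, since mobility depends on more than mass.

1. Divide parent-strain extract into untreated, Endo H and PNGase F portions. If boiling aggregates your protein, try denaturing in 1% SDS at room temperature.
2. Add nonionic detergent before PNGase F, which SDS inhibits, and take both digestions to completion.
3. Load untreated, Endo H, PNGase F and engineered-strain samples in that order. Aim for thin bands of comparable intensity.
4. Look for a clear drop after Endo H and a small further drop after PNGase F. This is the deciding check: unless the small step is reproducible, your gel cannot tell one sugar from none. The evidence for it is qualitative and from one protein, so yours may show no gap.
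5. If the step is present, compare your lower band with both references. Matching PNGase F supports an absent glycan, whereas running slightly higher suggests residual sugar. Bear in mind that the asparagine-to-aspartate change caused by PNGase F may also alter migration.
6. Digest the engineered-strain sample with PNGase F too. Movement of the lower band confirms residual N-glycan. Lack of movement is inconclusive, because single GlcNAc stubs resist cleavage and tiny shifts can be missed.

If the band behaves as bare protein, calculate lower/(lower + upper) from an unsaturated exposure and call it the apparent nonglycosylated fraction. If it runs higher, or the references merge, get mass spectrometry of the site before redesigning the strain.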